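Can a marker stay low while the process behind it runs hard? Apparently so. Cellular recycling, or autophagy, both generates and consumes the marker LC3-II. In cells that already recycle briskly, a drug that stimulates the process can lower the marker by hastening its disposal, so a good batch looks inactive.

My yeast reading is similar. Fresh histones, the proteins that package DNA, carry an acetyl mark. That mark can show no increase at a repaired break while histones are being laid down, probably because enzymes strip it off almost at once.

In both, unnoticed removal gets mistaken for lack of supply.

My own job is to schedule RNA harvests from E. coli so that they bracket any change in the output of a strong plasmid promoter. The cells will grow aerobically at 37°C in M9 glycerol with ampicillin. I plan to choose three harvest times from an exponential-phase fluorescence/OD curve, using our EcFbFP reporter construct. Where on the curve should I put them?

That schedule assumes that the curve follows supply alone. But EcFbFP, like LC3-II or the acetyl mark, is being removed while I watch, and growth dilutes it too. I could spend all three harvests around a downturn with no transcriptional event behind it. Those other assays are checked by inhibiting removal, which might not suffice here, because new reporter may also stay dark for want of flavin.

What I need to remember is that strongly expressed EcFbFP and PpFbFP give sinking fluorescence/OD in minimal medium under a steady promoter, worse in glycerol than glucose, and partly through degradation. I'll rebuild with iLOV and make a YFP benchmark in the same vector and host. After subtracting nonexpressing cells' fluorescence/OD, I'll compare slopes where ln(OD) is linear. I'll bracket a change only if both reporters show it, and otherwise space the harvests evenly.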